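Anyone labelling neurons might expect a vector dilution to travel between brain regions. However, the trace of driver vector that activates a fluorescent label in hippocampus is far too little for cerebellar Purkinje cells, probably because activation requirements differ among cell types.

Touch tests travel badly too. A filament series ending at 15 g serves for rat paws, but a feeding rat's chin often needs more force before it withdraws. Either borrowed setting can record a capable responder as a nonresponder.

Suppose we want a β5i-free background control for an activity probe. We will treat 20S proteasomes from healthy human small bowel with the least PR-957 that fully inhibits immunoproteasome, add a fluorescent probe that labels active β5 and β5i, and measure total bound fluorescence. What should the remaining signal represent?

This control extends a dose from one responder to a whole family, and members with higher requirements may stay partly active. Immunoproteasome matches the hippocampus or paw, and the β1–β2–β5i intermediate matches the harder target. Expect β5 signal plus, probably, some β5i. Subtracting it all would understate β5i.

The intermediate needs more PR-957 than other β5i-containing proteasomes, but this rests on limited peptide assay evidence. Because excess also blocks β5, establish the control as follows.

1. Obtain all four subtypes, confirming that the β1–β2–β5i reference lacks β5.
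2. Titrate these and the sample from 10 nM to 10 µM with Suc-LLVY-AMC, matching enzyme concentration and pre-incubation.
3. Select the dose that fully inhibits β1–β2–β5i and spares standard proteasome.
4. Check with the probe, which should then label standard proteasome but not the intermediate.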